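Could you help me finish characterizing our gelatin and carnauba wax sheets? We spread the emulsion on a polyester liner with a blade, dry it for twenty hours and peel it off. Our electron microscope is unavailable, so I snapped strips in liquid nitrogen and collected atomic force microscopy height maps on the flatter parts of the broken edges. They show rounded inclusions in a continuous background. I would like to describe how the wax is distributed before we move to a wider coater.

Your priority is to view cross-sections in which the wax is dyed, paying equal attention to the air and liner sides. A height map records shape and does not identify composition. It shares the weakness of freeze-fracture SEM: a wax-rich zone can join a protein-rich zone without a visible boundary. Your inclusions suggest only that some wax stayed inside.

1. Dissolve Sudan III in the molten wax, then emulsify, coat and dry exactly as before. Make wax-free sheets too, and mark the liner side of each.
2. Hold leftover dyed emulsion at the drying temperature for at least twenty hours. Colored cream warns of separation, but it cannot predict which face will collect more wax. The lower layer can be the thicker one.
3. Cut thin cross-sections and inspect them at roughly 200× with differential interference contrast optics. Search both margins for concentrated dye, using the wax-free sheet to recognize optical edge effects.
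4. Arrange SEM time elsewhere and image the two faces separately at about 1000–2500×. Look for porous crusts or irregularly coated protein particles. Visit several fields, since deposits may be patchy.
5. Measure water contact angle, gloss and water vapor permeability against the control. Surface wax tends to raise the first and lower the others, but roughness and lipid chemistry also contribute, so treat these as support. A surface infrared spectrum lacking a distinct wax carbonyl peak would not rule out layers.

If colored bands accompany the inclusions, describe the sheets as partly stratified with some dispersed wax. Reserve "dispersed" for dye spread through the thickness with consistent surface findings. Meanwhile, say that no layers were resolved and that enrichment at either face remains possible.

The evidence for overlooked layers is qualitative and limited to one slowly dried protein and wax combination. Your sheets may be uniform, so check, and repeat the check if the new coater changes the drying.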